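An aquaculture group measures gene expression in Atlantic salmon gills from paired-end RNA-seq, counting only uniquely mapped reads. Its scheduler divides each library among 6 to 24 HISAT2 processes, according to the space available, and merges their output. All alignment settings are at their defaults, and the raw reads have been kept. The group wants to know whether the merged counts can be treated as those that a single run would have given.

Start with how a read becomes unique: the aligner finds one placement and no comparably good rival. The label therefore depends on what the search can find.

HISAT2 remembers splice sites from earlier reads. Consider a read that fits location A directly and fits location B equally well across a junction, with only a few bases on one side. A process that has learned the junction can report both. A process that has not may report only A.

Splitting gives each process fewer reads to learn from. Our read then loses its secondary alignment and joins the unique count, yet remains aligned. Learned junctions could also settle ties, but adding placements appears to dominate. It follows that unique reads rise and secondary alignments fall, with no implied gain in accuracy, while alignment rate reveals almost nothing.

As a rough guide, secondaries drop by about a tenth and unique reads gain one or two percent. The mechanism has not been directly tested, and these sizes have only a narrow basis in human data, so measure them in salmon:

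1. Count independent processes, since each keeps its own junctions even on a shared node.
2. Align a representative library unsplit, then with 6 and 24 processes. Run both extremes because the effect grows less than proportionally.
3. For unique reads and secondary alignments, calculate 100 × (merged − unsplit) / unsplit. This is the main test.
4. Pair up unique reads across runs by name and mate, and count those with a different chromosome or position. Compare mismatch rates as well.
5. Investigate changes that run the other way or greatly exceed the guide.

Because the counts depend on how a library is divided, the group should fix one small number of multithreaded processes for all libraries. Otherwise, cluster availability becomes a source of variation between fish.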